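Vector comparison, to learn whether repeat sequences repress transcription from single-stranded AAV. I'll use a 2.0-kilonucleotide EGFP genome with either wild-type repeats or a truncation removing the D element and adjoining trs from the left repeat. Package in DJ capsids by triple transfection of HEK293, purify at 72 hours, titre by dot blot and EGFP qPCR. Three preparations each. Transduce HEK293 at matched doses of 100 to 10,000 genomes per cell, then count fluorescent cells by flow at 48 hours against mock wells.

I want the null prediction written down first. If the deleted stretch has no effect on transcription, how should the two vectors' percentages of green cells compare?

Equal transcription predicts equal percentages only if both vectors deliver the same form of DNA. Rep nicks at the trs to resolve each end during replication. Removing D and the trs from one repeat leaves that hairpin unresolved, producing an inverted dimer, which is exactly how self-complementary vectors are made. Mine would be about 4 kilonucleotides, comfortably below the packaging limit of roughly 4.7.

The truncated preparations should therefore be largely self-complementary, folding into duplexes after uncoating and bypassing second-strand synthesis, a major bottleneck at 48 hours. The short wild-type genome may package some dimers too, but a smaller share. Neither dot blot nor qPCR distinguishes these forms. I need alkaline gels, and a genome stuffed to about 4 kilonucleotides so that dimers cannot fit, before attributing anything to repression.

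With the present design, even under the null, the truncated vector should give a higher percentage of green cells, plausibly severalfold at low doses, with the gap narrowing as transduction saturates.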